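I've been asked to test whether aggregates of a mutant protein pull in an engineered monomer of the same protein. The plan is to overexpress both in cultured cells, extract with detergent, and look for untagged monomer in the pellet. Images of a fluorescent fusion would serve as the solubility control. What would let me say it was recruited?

Pellets also collect proteins that turn insoluble unaided. Overexpressed, untagged SOD1 F50E/G51E pellets about as heavily as A4V by 48 hours, I suspect from failing to dimerize, while its human fluorescent fusions look soluble. My monomer might do likewise, so images won't clear it. I'll fractionate that exact construct alone, beside wild type and an aggregating standard, comparing pellet-to-supernatant ratios over three repeats under my assay conditions. If it pellets well above wild type, I'll claim recruitment only with independent evidence of association.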